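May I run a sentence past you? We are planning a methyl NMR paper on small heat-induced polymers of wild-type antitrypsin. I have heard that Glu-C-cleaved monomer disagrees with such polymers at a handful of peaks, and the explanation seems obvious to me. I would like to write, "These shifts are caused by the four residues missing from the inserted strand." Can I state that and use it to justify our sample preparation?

Not that firmly. You can state that the Glu-C product, cut at P5–P4, departs from these polymers around the base of sheet A, whereas chymotrypsin's P1–P1′ product superimposes almost exactly. The cut position is therefore responsible. But moving the cut both shortens the strand and relocates the chain end, so your explanation is likely without being proven. Write, "The shifts depend on cleavage site and probably reflect the four absent residues." Your preparation is justified under either mechanism. Cleave with chymotrypsin, write off the covalent complex and use the purified monomer.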